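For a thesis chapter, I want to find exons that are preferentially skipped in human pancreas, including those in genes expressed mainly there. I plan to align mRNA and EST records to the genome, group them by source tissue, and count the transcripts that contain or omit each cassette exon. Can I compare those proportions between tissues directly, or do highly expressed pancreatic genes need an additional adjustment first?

Count only transcripts that span the event, and calculate the skipped fraction within each tissue as skipped transcripts divided by skipped plus included transcripts. That fraction already accounts for how abundantly the gene is represented.

There is a setting where high expression does produce spurious skipping. On Affymetrix human exon arrays, taking gene signals from IterPLIER and exon signals from PLIER makes about 90% of significant exons in up-regulated genes look skipped. People with those data should summarize both levels with RMA and check that their splicing index no longer follows gene change.

Your evidence consists of aligned transcripts, each of which shows directly whether the exon is present. There are no probe intensities and no separately estimated gene and exon signals to disagree, so that artifact has no way into your analysis.

Go ahead with the direct comparison. Require enough informative transcripts in each group, compare pancreas with the other tissues using Fisher's exact test, correct for multiple testing, and rank the exons by their difference in skipped fraction with no extra expression adjustment.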